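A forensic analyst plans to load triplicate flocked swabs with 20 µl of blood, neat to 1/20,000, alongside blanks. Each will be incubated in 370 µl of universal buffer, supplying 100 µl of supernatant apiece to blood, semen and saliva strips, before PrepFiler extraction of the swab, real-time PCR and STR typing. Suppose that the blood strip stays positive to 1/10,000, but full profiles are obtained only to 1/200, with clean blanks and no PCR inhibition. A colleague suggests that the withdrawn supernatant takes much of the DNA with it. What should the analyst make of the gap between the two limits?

The two limits concern analytes of very different abundance. Blood contains roughly 140 µg of haemoglobin per microlitre but only 30–40 ng of DNA. At 1/10,000, a swab carries 2 nl of blood, giving roughly 0.7 µg/ml haemoglobin in the buffer, which a sensitive strip detects. The same swab holds only about 70 pg of DNA, or a dozen leukocytes. At 1/200 it holds about 3.5 ng.

The colleague has a point in that withdrawal does not affect both tests equally. The strip responds to concentration, whereas profiling depends on the amount left behind, and neither clean blanks nor absent inhibition would reveal a loss. However, removing 300 of roughly 380 µl would cost about fivefold if all the DNA were evenly suspended and the remaining liquid accompanied the swab. Material retained in the fibres or sedimented would reduce that loss. Explaining the whole gap would require a fiftyfold loss, as well as reliable full profiles from a dozen starting cells.

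Ordinary extraction losses and use of only part of the eluate also reduce the template. Assuming roughly 60% recovery and a third of the eluate amplified, the 1/10,000 swab would supply about 15 pg even with no supernatant removed. Full profiles typically need roughly 100–250 pg, putting the limit without withdrawal near 1/500 to 1/1,500. Withdrawal could therefore cost a dilution step or two, but a wide gap would remain without it.

The analyst should read the gap mainly as a real difference in sensitivity, with haemoglobin remaining detectable after DNA has become too scarce. A positive strip does not promise a full profile, although partial profiles may be obtained beyond 1/200. That limit applies to this combined workflow, and extracting matched swabs directly would measure the smaller contribution from screening if it needs to be known.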